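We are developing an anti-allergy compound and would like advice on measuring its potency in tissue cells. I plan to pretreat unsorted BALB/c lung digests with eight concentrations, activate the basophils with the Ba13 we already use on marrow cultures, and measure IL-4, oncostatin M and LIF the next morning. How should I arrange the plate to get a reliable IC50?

First secure a response that you can inhibit. Ba13 may work in your marrow cultures yet induce nothing detectable in lung digests at 1 µg/mL, even though lung basophils express Cd200r3. Anti-FcεRIα, clone MAR-1, is the better starting point, since it can elicit all three cytokines without IL-3 priming or IgE loading. This guidance rests on limited C57BL/6 evidence and is not consistent across laboratories, so first compare both antibodies against their isotypes in your strain.

For the potency plate, use one million cells per well in 200 µL of serum-containing DMEM. Pretreat with compound or vehicle, then add MAR-1 to 1 µg/mL, keeping isotype and unstimulated controls. Move collection to 3 hours, since longer incubation raises background and can lose the LIF signal.

Once vehicle wells show IL-4 clearly above isotype, calculate percent inhibition as 100 × (vehicle − compound) ÷ (vehicle − isotype), where vehicle and compound wells both received MAR-1. Fit a four-parameter curve and check viability. Confirm with purified basophils before attributing the effect to them.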